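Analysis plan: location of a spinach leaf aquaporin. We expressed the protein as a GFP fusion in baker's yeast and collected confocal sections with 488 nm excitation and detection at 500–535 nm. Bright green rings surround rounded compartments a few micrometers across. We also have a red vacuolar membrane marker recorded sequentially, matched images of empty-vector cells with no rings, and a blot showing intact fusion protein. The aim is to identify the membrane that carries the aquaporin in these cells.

We will assign the membrane by ordinary marker comparison. In cells with chloroplasts, autofluorescence at these settings can draw a green outline, and lifetime or spectral measurements must identify it as GFP before any envelope assignment. Yeast has no chloroplasts, so those measurements are unnecessary here. We will subtract the empty-vector background, draw intensity profiles across the rings, and compare the positions of the green and red peaks in independent transformants. If they consistently coincide, we will report that the fusion resides at the vacuolar membrane in yeast.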